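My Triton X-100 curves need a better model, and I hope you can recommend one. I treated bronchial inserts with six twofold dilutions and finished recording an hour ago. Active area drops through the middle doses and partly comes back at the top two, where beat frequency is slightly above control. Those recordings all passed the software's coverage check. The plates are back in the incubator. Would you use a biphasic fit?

First find out whether those top-dose cultures are alive. Mostly dead epithelium can produce that comeback, and coverage cannot vouch for frequency when the same flicker generates both.

Today, sample every insert's basolateral medium for LDH, wash, read resistance and run resazurin. Treat low viability plus heavy leakage or a collapsed barrier as destruction. Try 50% of matched vehicle as the cutoff, confirming it in sections because none is established. Report destroyed inserts as cytotoxic, withhold them from the area and frequency fits alike, and only then choose a model.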